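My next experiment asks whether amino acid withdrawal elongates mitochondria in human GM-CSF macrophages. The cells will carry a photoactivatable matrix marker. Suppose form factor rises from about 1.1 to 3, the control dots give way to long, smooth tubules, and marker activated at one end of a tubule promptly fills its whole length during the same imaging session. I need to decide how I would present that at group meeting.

A rise from a baseline this close to 1 would leave me with several readings if the score were all I had. Perimeter²/(4π × area) increases when a dot sprouts a bud, or when several dots are outlined as one, as well as when a dot lengthens. In that position I could only say that the mitochondria had become less round.

Here I would also have the marker spreading from end to end, at the very time point I am scoring. Separate mitochondria lying close together would not share their matrix contents like that, and small budded fragments would not look like long, smooth tubes. Nor would I be piecing together observations from different days. Greater length, tubular shape and continuity would all belong to the same objects.

So the ordinary reading of the higher form factor is right. I will use it to quantify the change, show a photoactivation series on the same slide and tell the group that amino acid withdrawal elongated the mitochondria.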